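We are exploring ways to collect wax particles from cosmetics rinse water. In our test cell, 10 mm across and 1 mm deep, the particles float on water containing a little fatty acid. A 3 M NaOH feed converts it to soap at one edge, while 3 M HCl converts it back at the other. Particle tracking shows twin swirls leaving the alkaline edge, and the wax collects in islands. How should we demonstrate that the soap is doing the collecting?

Tracks like yours arise because floating particles ride whatever current lies beneath them, while also attracting or repelling their neighbours. Your feeds make soap, but they also inject dense liquid. With a contrast near 70 kg/m³, the buoyant speed Δρgh³/(48μL), for depth h, viscosity μ and width L, exceeds 1 mm/s before dilution. Swirls leaving the alkaline edge are therefore no proof of soap-driven flow.

Repeat the run without fatty acid, using wax that contains no free fatty acids or readily saponified esters. Preserve both feeds, their rates and the liquid level. Replacing the feeds with water would be inconclusive, since density contrast and soap formation would vanish together.

Assess swirling from velocity fields averaged for about two minutes, and assess collection from island sizes and positions. If swirls persist but islands do not, the feeds suffice for transport and the soap chemistry supplies the gathering. If both persist, neither needs soap. Check for speed differences as well.

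Heat and salt could also drive the residual current. To check buoyancy, bring feeds and bath to equal density with an additive that scarcely affects surface tension, and look for slowing.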